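When an incidental trait feeds into a measurement, groups that differ in that trait seem to differ in the thing measured.

Disease genes, for example, look unusually connected in protein networks when set beside random genes. But they cluster in certain biological functions, which have distinctive wiring of their own. Against healthy genes with the same mix of functions, the contrast usually shrinks.

Likewise, one kind of microscope measures height with a pipette hovering over the sample. It hovers closer to strongly charged surfaces, which therefore read too low, so a weakly charged film lying on one can seem too thick. In both cases, something unasked about has entered the answer.

**Exercise.**

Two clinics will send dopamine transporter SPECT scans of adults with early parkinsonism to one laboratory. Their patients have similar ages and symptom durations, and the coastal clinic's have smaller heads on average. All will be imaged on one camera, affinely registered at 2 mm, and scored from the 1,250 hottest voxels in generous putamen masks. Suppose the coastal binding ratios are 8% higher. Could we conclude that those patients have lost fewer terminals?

**Solution.** The populations differ in a physical property that the processing acts upon, so their scores can separate even if their disease does not. Head size corresponds to gene function or surface charge. Small heads emerge from registration with disproportionately large striata, and a fixed count then samples just the hottest part. The coastal patients could look better preserved for that reason alone.

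As with the pipette, the distortion can be calculated, so matched controls are not the only recourse. Striatal volume scales as roughly intracranial volume^0.4. Registration multiplies it by DET, the native-to-template determinant, leaving it proportional to DET^0.6. Confirm that smaller heads have larger DET, and rescore each side with round(1250 × DET^0.6) voxels. Some bias survives, so see whether the gap also holds among patients with similar DET before attributing it to terminals.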